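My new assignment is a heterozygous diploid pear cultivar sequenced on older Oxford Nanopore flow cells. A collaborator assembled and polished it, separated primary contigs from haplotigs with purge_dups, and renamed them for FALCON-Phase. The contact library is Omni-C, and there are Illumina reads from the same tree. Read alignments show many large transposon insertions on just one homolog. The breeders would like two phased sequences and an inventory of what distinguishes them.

Does the instrument change anything? I don't think so, because the phaser still places haplotigs by alignment and retains only what lies between the outermost matches. A haplotig ending inside a private transposon insertion would lose that end. Across a genome this can remove megabases, even tens of them, and my inventory would understate the differences.

So my priority is the coordinate conversion script. I'll let the alignment say where a haplotig belongs, but write zero as its start and its entire length as its end. Before mapping contacts, I'll total the minced pieces with and without that change and compare them with the input, allowing for unplaced haplotigs. Experience with this fix is limited, so those totals will decide whether I need it.

I also want Illumina k-mer spectra before and after phasing, with both phases pooled. The missing half-depth peak should stay nearly level, although that won't prove each end is correctly phased.

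For the inventory, I'll align unzip-style haplotigs against the phased primary. Pseudohaplotypes borrow primary sequence where no haplotig exists, which would hide one-sided insertions.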